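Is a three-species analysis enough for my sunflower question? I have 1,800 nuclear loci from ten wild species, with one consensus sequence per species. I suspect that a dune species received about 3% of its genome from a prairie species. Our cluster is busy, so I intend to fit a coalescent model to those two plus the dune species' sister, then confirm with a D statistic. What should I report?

That would not settle it. With single sequences, decisive support for a few percent can come and go as you change the species or the other gene flow in the model. An agreeing D statistic offers no protection.

Queue all ten species in bpp first, on a fixed tree, splitting the loci into random halves for economy and replication. Identify major exchanges elsewhere, including between ancestors and between sisters, which D cannot see. Meanwhile, run several triplets and sets of about five containing the lineages involved. Fit the five-species and ten-species sets with and without those exchanges.

For each direction, put a uniform prior on the introgression probability φ and calculate B ≈ 0.01/Posterior(φ<0.01), then check with 0.001 in both places. B>100 supports the event, and B≤0.01 rejects it.

Report φ, its interval and B for every run. Claim introgression only if support holds throughout, including with all ten. Otherwise, call conflicting verdicts unresolved. This sensitivity is known from just one event, so your table is how you learn whether it affects sunflowers.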